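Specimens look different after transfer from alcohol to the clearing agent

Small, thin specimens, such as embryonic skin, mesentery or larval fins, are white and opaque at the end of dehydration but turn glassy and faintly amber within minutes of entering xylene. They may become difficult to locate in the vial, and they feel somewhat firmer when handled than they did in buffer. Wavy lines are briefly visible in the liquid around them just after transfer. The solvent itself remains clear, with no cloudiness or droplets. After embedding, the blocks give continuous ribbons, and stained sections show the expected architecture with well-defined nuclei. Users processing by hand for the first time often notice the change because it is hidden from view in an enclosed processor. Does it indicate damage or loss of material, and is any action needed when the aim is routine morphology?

No, this is normal clearing, and no action is needed. The clear solvent, continuous ribbons and good nuclear detail all show that processing is working.

Xylene has a refractive index close to that of dehydrated tissue, so the specimen scatters less light and turns glassy, revealing its own faint colour. The wavy lines are alcohol mixing with xylene, and the firmness comes from dehydration and clearing. Both solvents extract lipids, as in all paraffin processing, but this does not compromise routine morphology.

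A few habits make hand processing easier:

1. Add a little eosin to the last 95% alcohol to tint specimens pink, so they stay visible through embedding.
2. Change the solvent with a glass pipette, leaving the specimens in the vial, and check against a dark background with side lighting before discarding anything.
3. Use transparency as the endpoint. Two changes of 5 to 15 minutes usually suffice for thin material, whereas hours in xylene can make it brittle.
4. Wrap very small pieces in lens paper if they are going into cassettes.

The signs that would need attention are milky solvent or a persistent white patch in the specimen, which usually mean residual water. In that case, return it to fresh absolute alcohol for two or three changes and clear again.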